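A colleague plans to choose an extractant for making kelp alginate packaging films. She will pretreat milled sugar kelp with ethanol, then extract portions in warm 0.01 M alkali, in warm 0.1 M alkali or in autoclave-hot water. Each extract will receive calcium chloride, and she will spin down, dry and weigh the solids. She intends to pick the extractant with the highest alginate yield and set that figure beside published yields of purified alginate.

The plan needs a composition check before any ranking. With the weakest alkali, mannuronic acid measures no more than about a twentieth of the pellet and is outweighed by fucose. The other two extractants give pellets with little fucose, but only up to about a quarter mannuronic acid. The weakest alkali and hot water also leave some alginate that comes down later with ethanol.

Will her weights overstate yield? My best guess is yes, with calcium collecting fucoidan from the weakest extract. By how much? Mannuronic acid alone cannot say, since salts and trapped extract might add mass while hydrolysis losses and uncounted guluronic acid might mask alginate.

She should proceed as follows.

1. Mix each extract 1:1 with 2% w/v CaCl₂ in triplicate, leave it overnight at 4 °C and centrifuge.
2. Wash half of each pellet, and determine dry mass and ash for both halves.
3. Sample each supernatant, then add four volumes of ethanol and collect, dry and weigh the precipitate.
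4. Hydrolyse the samples, with a known alginate alongside to estimate recovery. She can adapt a powder recipe of 3 mL of 72% w/w sulfuric acid per 0.3 g for an hour at 30 °C, followed by dilution to 4% and an hour at 121 °C.
5. Neutralise, and measure fucose and both uronic acids by anion-exchange chromatography with pulsed amperometric detection, eluting the acids with 150 mM sodium acetate in 60 mM NaOH.
6. If washed pellets remain alginate-poor or uronic acids remain dissolved, first try summing the two precipitates' yields. Each is 100 × precipitate dry mass × uronic acid content × 0.907 ÷ dry kelp mass, in percent. Content is the recovery-corrected sum of mannuronic and guluronic acid mass fractions, and 0.907 converts free acids to polymer.

Weighing will do wherever the washed pellet proves nearly all calcium alginate and little stays dissolved. Until she knows, she should record "CaCl₂-precipitated solids", postpone the choice and drop the comparison with purified alginate.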